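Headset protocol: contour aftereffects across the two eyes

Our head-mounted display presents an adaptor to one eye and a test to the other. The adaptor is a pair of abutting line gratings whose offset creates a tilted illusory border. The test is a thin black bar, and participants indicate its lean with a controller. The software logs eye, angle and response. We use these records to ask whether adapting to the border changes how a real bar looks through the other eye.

A quick run with the bar on blank gray could wrongly suggest that nothing transfers. Removing the grating changes the background, which can itself shrink an aftereffect despite equal luminance.

1. Fill the test aperture with the adaptor's lines, unbroken and shifted by half their spacing, and overlay the bar. This matters most, because it preserves the context without the border.
2. Make another version whose lines leave a 0.5° gap for a 0.1° bar, removing intersections. Jitter the ends by up to 0.3° to avoid creating an edge.
3. Include gray and jittered orthogonal segments to measure the cost of mismatch. Equate mean luminance throughout, and line length between the segmented versions.
4. Record unadapted responses on each background, since lines can bias apparent tilt. Counterbalance adaptation blocks, including a bar-adaptor reference.
5. Fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is bar angle. Compare adapted minus baseline b across backgrounds within participants, inspecting a for differences in difficulty.
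6. Pilot same-eye presentation too, because evidence for the background effect is thin and its size across eyes needs measuring.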